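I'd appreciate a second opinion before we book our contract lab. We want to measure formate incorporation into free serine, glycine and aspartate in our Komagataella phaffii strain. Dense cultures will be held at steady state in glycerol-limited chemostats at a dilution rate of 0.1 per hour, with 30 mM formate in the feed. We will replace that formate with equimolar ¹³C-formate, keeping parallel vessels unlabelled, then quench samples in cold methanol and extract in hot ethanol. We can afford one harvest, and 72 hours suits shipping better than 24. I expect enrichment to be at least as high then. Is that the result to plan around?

Labelled formate enters continuously at the same concentration as the formate it replaces, so the switch should leave metabolism undisturbed. At a dilution rate of 0.1 per hour, 24 hours provides 2.4 volume changes and replaces about 91% of the original material, while 72 hours replaces more than 99.9%. Consumption makes the formate pool itself turn over faster still.

Inside the cell, much of the formate will probably be oxidized to carbon dioxide by formate dehydrogenase. In a dense batch culture, that could exhaust the tracer and let unlabelled carbon wash the signal out before a late harvest. Here the feed continually replenishes it, so oxidation can lower the plateau but gives no reason for a decline with time.

The remaining formate can enter the folate pool and reach serine, with glycine labelling depending on reverse flux through the cleavage system. Aspartate can acquire label through refixation of labelled carbon dioxide, so its enrichment need not mean direct formate assimilation. Glycerol dilutes all these pools at a constant rate. Unlabelled amino acids released from old protein or vacuolar stores diminish with time, which favours the later sample.

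Seventy-two hours amounts to only about ten generations, making takeover by a metabolically different variant unlikely in an already steady culture. Leakage into cold methanol may reduce recovery, but it should affect labelled and unlabelled molecules alike and act similarly at either time. The parallel vessels supply the natural abundance baseline.

Enrichment at 72 hours can be expected, with high confidence, to equal or slightly exceed that at 24 hours, within measurement error. Book the 72-hour harvest as planned.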